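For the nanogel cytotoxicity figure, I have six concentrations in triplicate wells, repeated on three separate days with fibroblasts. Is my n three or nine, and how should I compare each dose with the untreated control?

Your n is three. The days are independent experiments, while the triplicate wells are technical replicates, and counting all nine would overstate your precision.

- Subtract the blanks and average each triplicate, giving one value per condition per day.
- Run a repeated measures one-way ANOVA with values matched by day, or equivalently an ANOVA with dose as a factor and day as a block.
- Follow with Dunnett's test, which compares each dose with the control and corrects for the six comparisons.

Analyse the blank-corrected readings rather than percentages, because setting every control to 100% removes its variance. Log-transform them if days differ by a proportional factor and the readings are well above zero. In Prism, enter three rows for days and seven columns for conditions.

For the figure, plot viability as a percentage of each day's control, showing all three points with the mean and SD. The legend could read, "Mean ± SD of three independent experiments, each in triplicate wells," followed by the test used.

With three experiments, a nonsignificant difference does not demonstrate safety, so report effect sizes with confidence intervals too. A line at 70% viability, the ISO 10993-5 threshold for cytotoxic potential, helps readers judge the result. If viability falls well below 50%, also fit an IC50 for each day.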